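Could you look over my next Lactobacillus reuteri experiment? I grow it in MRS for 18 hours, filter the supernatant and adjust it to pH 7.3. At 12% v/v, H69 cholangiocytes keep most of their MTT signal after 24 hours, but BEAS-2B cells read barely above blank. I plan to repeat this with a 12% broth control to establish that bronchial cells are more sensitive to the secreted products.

This pattern can arise from MRS itself, which can halve BEAS-2B's signal near 3%, roughly a tenth of what H69 requires. At 12%, your control would be too damaged to divide by. Tolerance is not well mapped, so titrate pH-matched broth and supernatant on both lines, twofold from 4% to 0.0625%. Keep only doses where broth leaves both at about 90% of untreated or better, possibly below 1%. There, compare supernatant viability divided by broth viability. Coinciding curves show no extra bacterial toxicity.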